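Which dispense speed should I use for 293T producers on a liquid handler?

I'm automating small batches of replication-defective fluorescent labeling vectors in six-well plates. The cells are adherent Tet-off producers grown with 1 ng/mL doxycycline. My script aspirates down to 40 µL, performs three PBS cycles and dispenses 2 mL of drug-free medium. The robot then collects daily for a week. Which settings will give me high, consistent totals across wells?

Use a slow dispense against the wall, but the more important setting is the number of PBS cycles, which should be zero. Washing these cells tends to cost yield over a week and make replicates disagree, most likely by unsettling their weak attachment. A robot repeats its movements well, but each cycle still pulls liquid across the layer.

Your aspiration already does enough. Multiply the original concentration by residual volume over final volume: 1 ng/mL × 40/2,040 is roughly 0.02 ng/mL, leaving aside what the cells hold. The next feed cuts that further.

Have the script aspirate gently and immediately deliver 2 mL of warm, doxycycline-free complete medium. Program a discard and refeed at 24 hours, then daily collection and refeeding from 48 hours until wells show substantial peeling.

Track detached cells and infectious titer throughout. Score wells by total titer × volume over all collections, per cm², because an early peak can mislead. There isn't much evidence on how large the benefit is, particularly in plates, but replicate plates running your old script alongside would tell you.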